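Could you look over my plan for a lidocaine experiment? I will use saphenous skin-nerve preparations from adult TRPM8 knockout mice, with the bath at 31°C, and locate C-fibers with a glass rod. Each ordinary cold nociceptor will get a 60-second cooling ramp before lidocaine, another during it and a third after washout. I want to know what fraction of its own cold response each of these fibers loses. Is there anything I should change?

Recordings like these come from fibers that first answer a probe and then answer cooling, so the search decides which fibers enter the data. That matters when the aim is to measure all the cold sensitivity left in a TRPM8 knockout, because probing can miss a strongly firing, quickly adapting class. Such a survey calls for an added search with ice held above the tissue at 33–35°C.

You are comparing each ordinary nociceptor with itself, and a fiber you never recorded cannot change that comparison.

Find a unit with the rod, isolate its field with a ring and confirm that it is a single fiber. Accept more than three spikes during the first ramp as a response. Keep the starting temperature, ramp and recovery interval the same throughout, and give some fibers vehicle to reveal any decline from repeated cooling. For each fiber, calculate the fraction lost as 1 − (spikes in lidocaine ÷ spikes before), and use the washout to assess recovery. Go ahead with the glass rod and the 31°C bath.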